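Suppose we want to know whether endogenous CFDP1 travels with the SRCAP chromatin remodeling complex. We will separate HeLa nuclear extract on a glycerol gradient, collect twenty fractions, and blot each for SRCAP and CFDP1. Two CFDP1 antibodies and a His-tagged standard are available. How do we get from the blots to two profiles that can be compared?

Each lane contains signal from CFDP1 plus anything else the antibody binds. Unrelated proteins can migrate near the standard, so even two antibodies agreeing there cannot establish identity. Depleting CFDP1, however, must reduce its own signal whichever region is probed.

It follows that you should first blot equal loads of control and RNA-verified knockdown extract with antibodies against unrelated regions, confirming even total protein staining. Expect CFDP1 near 45 kDa, with the 50 kDa signal probably off-target, though only unquantified blots from one mouse knockdown line support this. Across the gradient, trace the band that weakens with every antibody.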